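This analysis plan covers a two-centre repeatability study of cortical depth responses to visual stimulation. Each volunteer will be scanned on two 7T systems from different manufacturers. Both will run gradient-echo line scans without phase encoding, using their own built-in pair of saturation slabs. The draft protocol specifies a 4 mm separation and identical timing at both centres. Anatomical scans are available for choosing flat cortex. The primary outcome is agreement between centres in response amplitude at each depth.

Centres will be matched on measured line width before responses are compared. Equal console gaps do not ensure equal sampling, because soft slab edges can leave much broader lines. One system may give roughly 8 mm with a positive gap while another needs overlap. The reasons are unsettled, so each centre will calibrate locally.

Operators will acquire phase-encoded images at functional timing, with an unsaturated reference. Slabs of thickness T will be centred at ±(T + G)/2, with gap G decreasing from +5 mm. Overlap will be pursued only while centre signal remains sufficient.

About ten cross-line profiles will be averaged to obtain half-maximum width, signal retention, and the proportion of signal outside both the measured and intended widths. We will fix the narrowest width that both systems achieve with adequate temporal SNR, anticipating 6–9 mm. Further narrowing costs the line's own signal, so targets requiring 4 mm would need custom thin, sharp inner bands and thick outer bands.

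Width, centring and residual fat will be checked at every visit. Measured widths will accompany all agreement estimates.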